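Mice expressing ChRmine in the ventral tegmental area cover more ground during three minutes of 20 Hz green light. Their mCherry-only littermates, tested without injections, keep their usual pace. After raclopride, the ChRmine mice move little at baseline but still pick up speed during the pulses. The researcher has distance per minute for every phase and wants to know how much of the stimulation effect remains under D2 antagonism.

Write the light-on minus baseline change as Δ = S + L, where S comes from the opsin and L from light delivery itself. Littermates lacking the opsin measure L alone.

Raclopride can change L, so finding L near zero without drug leaves the drugged equation with two unknowns. Give mCherry mice identical raclopride and light, then solve:

S(drug) = mean Δ(ChRmine, drug) − mean Δ(mCherry, drug).

Survival requires a confidence interval above zero. Repeat with vehicle and estimate attenuation as S(drug) − S(vehicle). Evidence on L's size is thin, so measure it locally.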